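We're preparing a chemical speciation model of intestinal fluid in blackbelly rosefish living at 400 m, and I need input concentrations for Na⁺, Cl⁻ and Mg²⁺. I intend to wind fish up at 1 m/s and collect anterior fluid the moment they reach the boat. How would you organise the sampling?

Those seven or so minutes on the line matter most. Rosefish landed this way have over triple the anterior Na⁺ of recovered fish, more Cl⁻ and less Mg²⁺, probably, though not certainly, from seawater entry.

Hold fish at 6°C until values plateau, allowing weeks. Then compare equally fasted fish, resting or towed to mimic the ascent's duration and warming, in seawater containing non-absorbed tracer. If towing raises tracer and Na⁺ and lowers Mg²⁺, model the recovered values as resting composition. Otherwise, model both sets, presenting neither as the composition at depth.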